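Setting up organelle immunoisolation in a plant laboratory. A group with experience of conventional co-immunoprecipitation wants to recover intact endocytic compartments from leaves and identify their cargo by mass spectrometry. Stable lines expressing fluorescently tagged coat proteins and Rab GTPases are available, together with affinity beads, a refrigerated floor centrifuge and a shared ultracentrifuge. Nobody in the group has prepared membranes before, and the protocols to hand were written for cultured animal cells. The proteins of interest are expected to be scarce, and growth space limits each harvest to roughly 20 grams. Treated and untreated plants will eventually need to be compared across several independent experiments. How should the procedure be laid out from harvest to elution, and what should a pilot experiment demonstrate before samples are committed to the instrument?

Use rapid, detergent-free magnetic capture, starting with one Rab line and a free fluorescent protein control.

- Homogenise 5 to 10 g of fresh leaves cold, at 3 ml/g, in 50 mM HEPES pH 7.5, 0.3 M sucrose, 2 mM EDTA, fresh DTT, protease inhibitors and PVPP.
- Filter, then clear at 1,000 and 10,000 × g for 10 minutes each.
- Pellet at 30,000 × g, then concentrate the supernatant onto a sucrose cushion at 100,000 × g (one hour each) to remove soluble bait. Prioritise the slower pellet, whose larger endosomes may hold most recoverable cargo and can still carry clathrin.
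- Resuspend gently, capture each fraction separately for one hour, wash four times and elute in SDS.

Cargoes may differ, so confirm the fraction by comparing cargo in both eluates, since crude fractions can look alike. The pilot should also show reproducible enrichment of an endogenous compartment marker, depletion of chloroplast and ER markers, and luminal cargo that resists protease unless detergent is added. Then run four independent experiments, processing treated, untreated and control plants together.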